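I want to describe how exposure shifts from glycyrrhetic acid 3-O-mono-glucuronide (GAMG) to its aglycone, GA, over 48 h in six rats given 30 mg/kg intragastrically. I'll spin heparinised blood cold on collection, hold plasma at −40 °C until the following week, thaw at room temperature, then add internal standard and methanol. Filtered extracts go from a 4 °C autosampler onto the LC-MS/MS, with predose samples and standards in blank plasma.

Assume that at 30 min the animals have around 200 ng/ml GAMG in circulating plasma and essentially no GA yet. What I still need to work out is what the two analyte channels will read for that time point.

Let's put both compounds on the same scale. GAMG is about 647 g/mol and GA about 471, so 200 ng/ml GAMG is roughly 0.31 μM. Complete cleavage would give about 146 ng/ml GA, and each 1% gives about 1.5 ng/ml.

Now we follow the tube and ask whether that cleavage happens after collection. Rat plasma contains some β-glucuronidase, heparin cannot be relied on to stop it, and the thaw comes before the methanol. However, the mammalian enzyme works best around pH 4–5, while plasma starts near 7.4 and drifts upward in storage. We also have an ether-type glucuronide at the 3-position, which lacks the chemical instability of an acyl glucuronide. The gut bacteria that cleave it efficiently are absent from the tube. To lose even 10%, we would need substantial activity during a cold spin, a week frozen and a short thaw, which is unlikely. After that, methanol and the cold autosampler largely end the opportunity.

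Next we reach the ion source, where some GAMG may shed its sugar and produce the same ion as GA. That can put a peak in the GA channel, but it happens after the column, so the peak appears at GAMG's retention time. GA is considerably less polar and normally elutes later on reversed phase. We would miscount it only if the two overlapped or we integrated the wrong peak. A GAMG-only plasma sample taken through the same freeze and thaw checks both possibilities, which mixed standards could conceal.

So at 30 min we expect the GAMG channel to read about 200 ng/ml, within ordinary assay error of roughly 15%, and the GA channel to be near the predose level at GA's retention time, reported as below the quantification limit. Any small GA-channel peak aligned with GAMG should be left out of the GA result.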